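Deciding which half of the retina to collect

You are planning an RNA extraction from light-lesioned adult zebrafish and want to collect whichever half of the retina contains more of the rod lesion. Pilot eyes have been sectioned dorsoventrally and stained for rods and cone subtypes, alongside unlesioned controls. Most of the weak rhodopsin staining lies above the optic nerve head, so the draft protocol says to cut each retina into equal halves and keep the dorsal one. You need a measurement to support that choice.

Measure the pilot lesions from the midpoint of the retinal arc before choosing a half. The zebrafish nerve exits within the ventral half, and diffuse light can damage rods in a narrow band that is above the nerve yet mostly below the midpoint. You could therefore discard most of the tissue you want. Normalizing the lengths on either side of the nerve will not help, because the band stays assigned to the wrong side.

1. Trace the entire retina from its ventral margin to its dorsal margin. Call the length L, place the divider at L/2, and note the nerve for reference.
2. Record each subtype's ventral lesion border, a, and dorsal border, b, as distances along that line. Rod loss is graded, so fix a threshold, such as rhodopsin signal reduced by at least half relative to the same position in controls.
3. Compute the ventral length as max(0, min(b, L/2) − a) and the dorsal length as max(0, b − max(a, L/2)). Convert both to percentages of L/2.
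4. Repeat at matched anterior, central and posterior levels where available, and compare halves within each fish. Do not pool subtypes, since UV and blue cone lesions can reach farther dorsally while rod lesions reach farther ventrally.
5. Draw the borders, nerve and midpoint on one axis. Move the midpoint each way by your tracing error and recalculate. If the preferred half changes, a slightly misplaced dissection cut could change it too, so consider collecting a central strip.
6. If depth of loss also matters, count cells at set distances from the midpoint, because lesion length does not measure severity.

Evidence for this pattern is limited to pigmented fish a few days after brief, intense light containing UV. Let your own pilot measurements decide, especially with albino fish, another lamp or a longer exposure.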